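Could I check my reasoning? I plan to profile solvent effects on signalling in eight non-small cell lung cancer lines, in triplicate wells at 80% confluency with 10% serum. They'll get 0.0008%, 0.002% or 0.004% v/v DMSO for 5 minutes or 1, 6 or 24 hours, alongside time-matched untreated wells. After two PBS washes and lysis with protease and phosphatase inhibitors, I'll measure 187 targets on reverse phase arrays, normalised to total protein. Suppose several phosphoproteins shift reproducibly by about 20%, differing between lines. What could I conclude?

DMSO crosses membranes quickly, and what it does to cells depends strongly on concentration. Neat DMSO is about 14 M, so your doses work out at roughly 0.1 to 0.6 mM. The array reports antibody signal per unit of total protein, so modest differences in cell number largely divide out.

Could the shifts just reflect dying or slowed cells? For that, you'd need to be near the range where DMSO inhibits growth, which for most cancer lines starts at roughly 0.5 to 1%, often over days. Your top dose is more than a hundredfold lower, and 25 times below the routine 0.1% vehicle concentration. These cells are also in full serum and exposed for a day at most, and any shift at five minutes or an hour would be too early to come from altered growth. Toxicity isn't a credible explanation here.

So, with reproducible differences from the time-matched wells, you could conclude that very low DMSO exposures modestly alter phosphoprotein levels in otherwise healthy cells, and that the response depends on the line. Where the corresponding total protein is on the array and stays flat, you can call it a change in phosphorylation. A 20% shift needn't change cell behaviour, but it is large enough to matter when measuring a subtle drug effect. In practice, that means matching vehicle concentration and exposure time for each drug dose in each line.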